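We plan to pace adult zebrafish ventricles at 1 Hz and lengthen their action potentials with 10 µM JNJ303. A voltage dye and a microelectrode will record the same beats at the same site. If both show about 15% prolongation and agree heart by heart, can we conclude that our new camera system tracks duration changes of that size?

Yes, although using a blocker to shift a signal with many contributors often invites trouble. Any unintended action gets attributed to the advertised target. JNJ303 is sold against the potassium current IKs, but barely blocks the zebrafish channel, and its prolongation is probably off-target. It neither detectably slows late repolarization nor gains strength after IKr block, as an IKs blocker should.

That matters only when the conclusion names a current. Yours concerns two instruments observing identical beats, and the electrode establishes the change whatever caused it. Go ahead with JNJ303, plot the optical change against the electrical change for each heart, and report their agreement.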